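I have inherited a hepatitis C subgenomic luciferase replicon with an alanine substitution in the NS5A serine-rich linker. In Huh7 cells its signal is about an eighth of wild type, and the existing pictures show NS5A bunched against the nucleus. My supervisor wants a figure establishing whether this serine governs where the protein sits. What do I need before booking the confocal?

Any struggling replicon might look like this, so above all I need equally weak, unrelated mutants. I'll try two domain II substitutions. At 72 hours, I'll divide luciferase by its four-hour value, normalize to wild type's ratio, and blot to confirm that NS5A falls similarly.

Could I just use an NS3-5B plasmid? Only as a supplement. Some mutants cluster from plasmids yet look ordinary in replicons, and a normal plasmid picture wouldn't clear mine. Either answer needs checking during replication.

So I'll image the three mutants together with wild type, a phosphomimetic and a polymerase-dead background, staining NS5A and PI4P. In randomly picked positive cells, I'll measure each punctum's shortest distance to the nuclear outline and count puncta separately, summarizing per cell. Impaired cultures may grow denser, so I'll also co-seed separately electroporated SNAP-tagged wild type and CLIP-tagged mutant, once I know the tags leave replication unchanged.

If my controls stay dispersed while the mutant bunches, weak replication alone can't explain it. If they bunch too, specificity is unproven. Labs have had mixed results, so I'll see whether mine hold across independent electroporations.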